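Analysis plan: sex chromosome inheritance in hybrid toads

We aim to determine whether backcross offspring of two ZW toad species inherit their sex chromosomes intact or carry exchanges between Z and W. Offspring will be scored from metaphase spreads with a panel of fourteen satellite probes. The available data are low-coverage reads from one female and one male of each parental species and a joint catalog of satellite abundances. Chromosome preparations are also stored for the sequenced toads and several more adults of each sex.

Detecting exchanges requires landmarks along both chromosomes. Selection on female/male ratio (R) alone would miss satellites placed differently on Z and W, as well as W blocks masked by autosomal copies. It could also admit an autosomal polymorphism, even one with a large absolute excess, whose independent segregation would mimic recombination.

At least seven probes will therefore be selected irrespective of R. We will prioritize families sex-linked in relatives, followed by those in a RepeatExplorer supercluster with ribosomal DNA, and then tandem families of both high and moderate abundance (the latter about 0.1–0.25% of the genome).

Up to seven will have library-normalized R ≥ 2, no male reads, or R < 0.75, taken in descending abundance in each direction. Strongly female-biased families will face no minimum abundance, as rare ones can be W-exclusive.

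Because this allocation rests on limited evidence, each probe will be validated in several adults per sex and species, including those sequenced, with two-color FISH to orient arms. Only consistent differences will be scored in offspring. If none emerges, we will report exchange as unassessable with this panel.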